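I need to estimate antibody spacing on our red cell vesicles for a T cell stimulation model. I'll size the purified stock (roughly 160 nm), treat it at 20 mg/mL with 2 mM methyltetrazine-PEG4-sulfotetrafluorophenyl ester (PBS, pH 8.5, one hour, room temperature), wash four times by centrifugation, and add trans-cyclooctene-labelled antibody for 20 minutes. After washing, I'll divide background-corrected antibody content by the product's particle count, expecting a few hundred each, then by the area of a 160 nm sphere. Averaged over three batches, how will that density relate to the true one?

My numerator responds to antibody whether or not it is attached, and my denominator counts particles whether or not they are single vesicles. If coupling failed entirely, I would see only adsorbed or carried-over antibody. To matter, that would have to rival a few hundred molecules per vesicle, which seems unlikely after washing. Vesicles given antibody without tetrazine would provide the right background to subtract.

I next wonder whether the product still consists of 160 nm spheres. An antibody bearing several trans-cyclooctenes could bridge two vesicles, and repeated pelleting could cause clumping. A clump would count once while contributing all its antibody, inflating the density in every batch. A twofold error, though, would require the average particle to contain two vesicles, or the true diameter to be about 225 nm. The charged, water-soluble ester modifies surface amines without dissolving the bilayer, an hour at pH 8.5 is mild, and methyltetrazine does not couple to itself. Antibody also diffuses much faster than vesicles, so at the usual excess it should coat them before much bridging occurs. Simple losses during washing cancel because I count the final product.

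Sizing and counting could still introduce some bias. Centrifugation favours larger vesicles, and optical counting can miss small ones whose antibody is still measured. A spread of diameters also raises the mean area, by about 9% for a 30% coefficient of variation. These effects tend to inflate my estimate, but probably by tens of percent, and spacing depends only on the square root of density.

I therefore expect a reasonable approximation to the true mean density, perhaps modestly high. The sphere's area is about 0.080 square micrometres, so 300 antibodies would give roughly 3,700 per square micrometre, or a spacing near 16 nm. Even a 30% density overestimate would only move the true spacing to about 19 nm, which should be adequate for the model.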